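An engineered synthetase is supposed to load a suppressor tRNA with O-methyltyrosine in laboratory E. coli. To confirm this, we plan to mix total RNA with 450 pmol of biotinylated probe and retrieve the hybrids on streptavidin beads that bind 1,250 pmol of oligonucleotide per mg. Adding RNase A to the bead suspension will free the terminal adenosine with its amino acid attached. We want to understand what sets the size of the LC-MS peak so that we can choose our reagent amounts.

A molecule is detected only if it is present, captured and then released into solution. We can therefore write:

Signal ∝ N × C × R.

Here N is the amount of charged target, C is the fraction captured, and R is the fraction recovered from the digest.

1. **Find where capture levels off.** A bead mass m with capacity q holds at most mq pmol of probe. With P pmol of probe, C gains little once m exceeds P/q.

2. **Account for release.** Every added bead also enters the small digest, where R can fall, perhaps through slower digestion, adsorption or trapping. With C flat and R falling, the usual safety margin becomes harmful. Doubling a sufficient mass can cut the signal by well over half.

3. **Choose the mass.** We should therefore start near the beginning of the plateau. A modest allowance gives m = 1.25P/q = 1.25 × 450 ÷ 1,250 = 0.45 mg.

4. **Supply the target.** N is the remaining factor, so add RNA if peaks are small. Begin by annealing 250 µg with the probe at 50°C for an hour in 500 µl of 2× SSC (pH 4.8). Cool, bind to the beads, and wash with that buffer.

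5. **Release the product.** To beads in 10 µl of buffer, add 11 µl of RNase A at 1.5 U/µl in 200 mM sodium acetate. Allow ten minutes at room temperature, stop with 2.2 µl of 50% trichloroacetic acid, and spin.

6. **Scale to the whole sample.** Spike a fixed aliquot of volume v with a fixed amount of internal standard, and measure the leftover liquid to obtain the total volume V. The aliquot holds v/V of the dissolved product, so signal = (summed 2′ and 3′ areas ÷ standard area) × V/v. No-enzyme and unrelated-probe controls should be blank.

7. **Test the assumption.** The factor 1.25 is provisional, and R is poorly characterized. Run triplicates of one preparation at 0.225, 0.45 and 0.9 mg. Fix the lowest mass giving nearly full signal, and fix RNA input too.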